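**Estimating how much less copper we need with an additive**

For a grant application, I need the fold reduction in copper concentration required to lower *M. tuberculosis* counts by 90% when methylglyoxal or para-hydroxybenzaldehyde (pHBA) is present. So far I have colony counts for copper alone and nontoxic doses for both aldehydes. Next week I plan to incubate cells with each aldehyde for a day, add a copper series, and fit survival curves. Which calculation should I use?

**Best answer**

Use a ratio of concentrations, but change your methylglyoxal timing first. It sensitizes when added together with copper. Given beforehand, it is expected to leave more survivors than copper alone, so your curve could suggest that it raises the copper requirement. pHBA behaves the other way around, sensitizing after a 24-hour lead and apparently protecting on simultaneous addition. Curve fitting cannot repair a shared schedule.

1. The day before copper, dilute washed, declumped cells in Sauton's medium to OD580 0.08, at about 200 µL per well.
2. Give the pHBA wells 1.2 mM pHBA. Add nothing to the methylglyoxal wells yet.
3. After 24 hours, add a CuSO4 series around 30 µM. At that moment, add freshly diluted methylglyoxal to its wells at your nontoxic dose.
4. Include untreated, aldehyde-only and copper-only controls with matching time in the medium. Don't reuse your old copper curve, because the partially lethal dose moves between runs.
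5. Incubate for 10 days at 37°C, then plate from undiluted through about 10⁻⁶. Record counts below detection as bounds.
6. At each dose, calculate I = log10(combination/aldehyde only) − log10(copper only/untreated). Confirm that aldehyde alone leaves counts unchanged, copper alone leaves countable survivors, and I is negative in independent experiments.
7. Normalize each curve to its own no-copper control and interpolate the concentration giving 10% survival. Within each run, divide the concentration without aldehyde by the concentration with it. A ratio above one means less copper is needed. Extend the series if it fails to bracket 10%.

State the schedule beside each ratio. These timings come from one virulent laboratory strain background in culture, so run both side by side if your strain or medium differs. The size of the protective effects is unknown, and your application should not assume that any ratio carries over to infection.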